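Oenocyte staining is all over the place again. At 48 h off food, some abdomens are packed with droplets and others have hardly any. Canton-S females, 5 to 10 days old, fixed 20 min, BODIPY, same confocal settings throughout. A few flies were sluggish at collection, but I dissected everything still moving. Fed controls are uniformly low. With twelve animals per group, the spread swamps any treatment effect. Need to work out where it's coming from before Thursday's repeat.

My best bet is that 48 h catches flies at different stages of starvation, with the sluggish ones possibly past their droplet peak. For Thursday, I'll use mated females within a two-day age window from uncrowded bottles, collect at 24 and 48 h, and dissect only flies that climb.

Dehydration could also explain the sluggishness, so I'll use fresh 1% agar in water, without PBS, across at least three vials per group.

Uneven staining comes next. I'll clear overlying fat body, use one BODIPY mix without detergent, and score droplet area blind, averaged per fly.

First, I'll check the existing images. Empty oenocytes beside depleted fat body suggest exhausted reserves, while full but dim fat body suggests staining. If the spread persists, I'll use the tighter time point with twenty per group.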